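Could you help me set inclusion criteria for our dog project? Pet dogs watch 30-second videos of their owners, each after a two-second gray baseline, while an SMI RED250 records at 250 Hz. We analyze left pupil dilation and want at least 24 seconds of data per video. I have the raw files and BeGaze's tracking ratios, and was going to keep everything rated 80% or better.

An 80% cutoff is a common screen, but it cannot guarantee your 24 seconds. SMI leaves blink-labeled time unpenalized and apparently allows blinks of any length. If a dog turns away and the gap is called a blink, the ratio stays high.

Export timestamps, diameters and event labels for both eyes. Before smoothing or interpolation, count left-eye samples with a positive diameter and no blink label. Your criterion requires 24 × 250 = 6,000 of them. This count matters most.

Next, drop trials containing a blink over 5,000 ms. Since a faulty baseline distorts every corrected value, require 200 valid baseline samples and no baseline blink over 500 ms. Trim 100 ms from both sides of blinks, finish cleaning and recount. Report median and minimum measured and usable seconds, plus exclusions by rule, and budget for substantial losses.

The evidence is limited, and these thresholds may need adjusting for dogs. Examine your blink durations, plot measured seconds divided by 30 against the ratio, and inspect both eyes wherever they disagree. Long or one-eyed gaps suggest lost tracking.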